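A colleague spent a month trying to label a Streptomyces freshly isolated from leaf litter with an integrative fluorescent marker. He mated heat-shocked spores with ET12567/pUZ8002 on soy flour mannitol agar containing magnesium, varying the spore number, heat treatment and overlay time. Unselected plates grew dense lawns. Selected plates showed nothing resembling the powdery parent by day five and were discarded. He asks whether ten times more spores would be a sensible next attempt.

Every attempt used the same agar, with a recipient that has never been shown to conjugate on it. Dense lawns establish only that it grows there. The medium can make the difference between no exconjugants and plenty, so he should vary that before adding spores.

He should run soy flour mannitol beside casein starch agar (10 g starch, 1 g casein, 0.5 g K₂HPO₄ and 15 g agar per liter, pH 7), supplementing each with 10 mM MgCl₂. Both should be tested with his current donor and with S17-1. Not every isolate restricts methylated DNA, and S17-1 can raise recovery by an order of magnitude or more. How widely these advantages hold is uncertain, which is why he needs all four combinations, with plasmid-free donor controls.

Five days was also too soon, and powdery growth too strict a criterion. He should allow at least ten days and save any shiny, creamy colonies, since magnesium can reversibly suppress their sporulation. These should be restreaked under selection without added magnesium or calcium and tested for integration by PCR.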